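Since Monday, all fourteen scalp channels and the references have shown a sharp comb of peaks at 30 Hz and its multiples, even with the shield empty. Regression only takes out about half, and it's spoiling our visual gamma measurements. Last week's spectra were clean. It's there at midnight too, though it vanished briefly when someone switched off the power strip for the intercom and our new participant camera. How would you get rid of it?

The new camera is the likely culprit, since running at 30 frames per second draws current in pulses that produce exactly this comb. With the shield empty, record a minute each with only the camera unplugged, only the intercom unplugged, and both unplugged. If changing the frame rate shifts the comb, that settles it.

The best fix is to move the camera and its cabling outside the shield, viewing through a port with a mirror or longer lens. If it must stay inside, move it as far from the sensors as possible and try disabling its infrared illuminator, which may be pulsed.

If distance makes little difference, the interference is probably travelling through the wiring. Run the camera from a battery or separate linear supply, twist its power leads, route them away from the sensor cables, and break any shared ground or USB connection with the acquisition system. The same remedies apply if it's the intercom. Failing that, use a fibre-optic viewer or an MEG-compatible camera, and compare the empty-shield spectrum with last week's.

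For existing data, fit the reference regression in a narrow band around each harmonic, allowing for phase shifts, then beamform or use spectral interpolation on what remains. Avoid wide notches, because 60 Hz sits within visual gamma, and treat all conditions identically.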